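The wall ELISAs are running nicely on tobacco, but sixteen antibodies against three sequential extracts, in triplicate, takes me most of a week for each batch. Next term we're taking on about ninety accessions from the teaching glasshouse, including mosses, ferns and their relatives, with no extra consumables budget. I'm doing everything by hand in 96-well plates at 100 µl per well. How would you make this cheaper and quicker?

I'd move to high-binding 384-well plates at 25 µl and run duplicates. Ninety accessions then need about 23 plates before controls, instead of 135, and a sixth of the antibody. Borrow a multichannel repeater, coat in batches, and keep one antibody per plate, with blanks and a tobacco reference on each.

First titrate your antibodies, since many tolerate further dilution, and check coating dilutions on a moss, a fern and tobacco. To save more, screen each accession's pooled extracts and only resolve the positives, accepting that you may miss weak epitopes. Pilot each plant group before dropping any antibody from an extract. Spikemoss pectin signals, even JIM5, can appear mainly in alkali, so probing only CDTA could miss them.

If 384 wells are too fiddly, spot 1 µl dots on nitrocellulose and probe one sheet per antibody. That's quicker but less quantitative, so follow up interesting differences by ELISA. Keep mannan in the panel, as many ferns are rich in it.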